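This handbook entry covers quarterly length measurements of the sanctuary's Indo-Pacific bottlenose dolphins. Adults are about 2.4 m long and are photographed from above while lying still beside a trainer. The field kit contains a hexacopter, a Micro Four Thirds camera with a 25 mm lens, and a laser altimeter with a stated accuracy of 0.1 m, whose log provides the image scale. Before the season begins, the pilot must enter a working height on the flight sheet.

Begin at 45 m, where scatter should be a half to a third of that at 16 m. Effective height error over water can be three or four times the stated figure, and flying low magnifies its effect on length.

1. Calibrate the lens, smooth spurious laser readings and tilt-correct any airframe-fixed altimeter, because scale errors pass directly into length.

2. Photograph a measured float at several heights. Use separate hovers, because neighbouring frames share errors.

3. Calculate each height's mean relative error and standard deviation (CV) to separate bias from scatter. Mark images repeatedly to find marking error k in pixels.

4. Fit CV² = (s/H)² + (kpH/(fL))² + c² for height error s and constant variation c. Height H, recording pixel pitch p, focal length f and length L are in metres. Never substitute the stated accuracy for s, as that puts you too low.

5. Work near H = √(Lfs/(kp)), within permitted, tested limits, to balance height and marking errors.

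6. Recheck bias, scatter and landmark visibility on new flights. The supporting evidence is thin, especially for surfacing animals, which arch.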